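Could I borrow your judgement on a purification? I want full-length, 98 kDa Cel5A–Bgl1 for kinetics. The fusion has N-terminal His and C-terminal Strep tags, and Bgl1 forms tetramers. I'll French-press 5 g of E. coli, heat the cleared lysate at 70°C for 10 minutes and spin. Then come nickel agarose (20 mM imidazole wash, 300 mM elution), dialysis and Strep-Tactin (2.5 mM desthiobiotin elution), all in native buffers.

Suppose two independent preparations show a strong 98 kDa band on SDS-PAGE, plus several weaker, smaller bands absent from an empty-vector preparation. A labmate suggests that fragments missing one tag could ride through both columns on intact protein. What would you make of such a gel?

I start with what the columns select. In native buffer the particle is a tetramer of about 390 kDa, and it needs only one accessible His tag and one Strep tag somewhere among its four chains. A chain cut in the linker or within Cel5A loses its His tag but keeps Bgl1, so it can still assemble with intact partners.

If roughly 10% of chains were clipped and assembly were random, about a third of tetramers would contain a clipped chain, while only one in ten thousand would lack His tags altogether. A 20 mM imidazole wash will hardly distinguish three tags from four, so nearly all those fragments would survive both columns. I would not expect heating to help, since a Bgl1 domain that tolerates 70°C in the fusion should tolerate it alone. Free His-tagged Cel5A, by contrast, should wash through Strep-Tactin.

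Could the bands be something else? Host proteins are unlikely after heating and two affinity steps, especially with a clean empty-vector preparation, although that control misses proteins that bind the fusion. Cleavage during boiling in SDS is possible but usually slight, and comparing short and long heating would reveal it.

So I think your labmate is probably right: you have mostly full-length chains, with truncated ones held in mixed tetramers. I would blot for both tags, expecting the main smaller bands to be Strep-positive, His-negative and at least as large as Bgl1. Repeating the columns will not remove them, and gel filtration will probably show them eluting with the intact protein. Removal would require denaturing nickel purification and refolding, or preventing truncation by changing the linker, any internal start site or the expression conditions. For kinetics, I would quantify the fragments by densitometry, because they probably add Bgl1 activity without matching Cel5A activity. A few percent may be tolerable, but I would not call the preparation uniformly full-length.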